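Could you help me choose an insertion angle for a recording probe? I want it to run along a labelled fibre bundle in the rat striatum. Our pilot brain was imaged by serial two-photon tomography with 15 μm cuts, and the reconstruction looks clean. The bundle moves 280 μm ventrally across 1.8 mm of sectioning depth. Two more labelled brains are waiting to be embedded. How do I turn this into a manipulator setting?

Your trajectory was assembled from images taken between successive blade passes, and each pass may nudge the block. Neighbouring planes can look aligned while the stack drifts a few hundred microns, mostly in one direction. Your apparent 9° slope therefore cannot yet guide a probe, and tissue registration cannot tell how much is real.

Embed the remaining brains with 90 μm fluorescent agarose beads, aiming for a few hundred per plane. Each sphere spans several sections while keeping one true lateral centre.

Fit each centre and its uncertainty σ, then link nearest neighbours across planes. For bead b in planes i and j, define r = (y_bi − y_bj) − (d_i − d_j). Obtain all offsets d jointly by minimising Σr²/(σ_bi² + σ_bj²), holding the first at zero. Do likewise for x.

Drift must be measured in each run, so avoid applying these offsets to the pilot. Once held-out beads stand upright, calculate the slope as arctan[(Δy − Δd_y)/Δz]. Convert it to stereotaxic coordinates using landmarks from the corrected volume, and set the manipulator from that.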